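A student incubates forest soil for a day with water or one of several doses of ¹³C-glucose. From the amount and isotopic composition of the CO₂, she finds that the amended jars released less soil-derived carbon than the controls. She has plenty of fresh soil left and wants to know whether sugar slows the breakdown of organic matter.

**1. Has she shown that decomposition slowed?**

No. Microbes can respire glucose while still dismantling organic matter for nitrogen. Native respiration can therefore fall while gross nitrogen mineralisation rises severalfold. Tracking net ammonium would not settle it, because uptake conceals production.

**2. What should she measure next?**

She should repeat the incubation with parallel ¹⁵N pool dilution. Matching jars, including controls, receive well-mixed ¹⁵NH₄Cl (99 atom%, about 3 mg N/kg) at equal moisture. At 0, 4 and 24 hours, she extracts separate jars with 1 M KCl, diffuses the ammonium onto acid traps using MgO, and measures ammonium-N per soil mass (M) and ¹⁵N atom% excess (E). Over time t:

Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

For unchanged M, she uses (M/t) × ln(E₀/Eₜ).

**3. How should she interpret the two fluxes?**

She subtracts the control from each. If both fall, slower decomposition is better supported. If nitrogen mineralisation rises, she reports decoupling and cannot claim a slowdown. Faster decomposition remains unproven, since microbial turnover or selective use of nitrogen-rich compounds could also supply ammonium.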